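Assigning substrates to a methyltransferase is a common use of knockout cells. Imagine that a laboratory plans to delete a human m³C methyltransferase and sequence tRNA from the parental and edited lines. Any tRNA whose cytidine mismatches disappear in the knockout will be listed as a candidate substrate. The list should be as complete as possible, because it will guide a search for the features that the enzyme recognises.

Mismatch data arise when a reverse transcriptase meets m³C, inserts a wrong nucleotide and continues. If it stops beforehand, no mismatch is recorded. A site with too few informative reads in the parental line cannot be seen to disappear, so a real substrate drops off the list.

HIV-1 reverse transcriptase is tempting because it is error-prone, yet in one synthetic m³C context its reaction stops more often than that of ProtoScript II. The latter detects nearly all established human tRNA sites and is the default. Use its supplied buffer with 1 mM dNTPs, 10 mM DTT and RNase inhibitor for an hour at 42 °C.

For each line, sequence untreated replicates and an AlkB-treated portion. Begin with parental sites having at least 20 reads and 20% non-C calls, with half or more of that rate removed by AlkB. Serine position 47d can be missed in one tRNA, so silence there excludes nothing. Build the substrate list from those verified parental sites whose rates fall reproducibly in well-covered knockout libraries.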